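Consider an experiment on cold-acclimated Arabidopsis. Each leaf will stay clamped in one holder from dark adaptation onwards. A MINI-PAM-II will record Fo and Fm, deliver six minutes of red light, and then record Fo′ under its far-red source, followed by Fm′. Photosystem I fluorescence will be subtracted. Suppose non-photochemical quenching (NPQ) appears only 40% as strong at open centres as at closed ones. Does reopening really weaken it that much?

A change in leaf position would spoil the comparison, but the clamp takes care of that. What does change between the two minimum readings is the configuration of the instrument. Components housed together are not always independent, and slight interference becomes a large error when nearly equal numbers are compared.

Here the far-red source can boost the measuring beam, raising Fo′ and understating open-centre NPQ. For illustration, take Fo = 500, Fo′ = 480, Fm = 2,900 and a photosystem I signal of 150. After subtraction, (Fo/Fo′ − 1) × Fm/Fo gives 0.48. Removing a hypothetical 2% inflation first gives 0.72, which would turn a ratio of 40% into about 60%.

The conclusion therefore requires a calibration. Determine g, the far-red on/off signal ratio of an inert fluorescent standard, at the experimental settings. Check a non-fluorescent blank for offsets, and divide all far-red readings by g. Next, pulse every 30 seconds during five minutes of recovery, reading F′ just before each Fm′. With centres reopened, regress Fm/F′ − 1 on Fm/Fm′ − 1 leaf by leaf. Accept 40% only if both this slope and the corrected direct ratio lie near 0.4.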